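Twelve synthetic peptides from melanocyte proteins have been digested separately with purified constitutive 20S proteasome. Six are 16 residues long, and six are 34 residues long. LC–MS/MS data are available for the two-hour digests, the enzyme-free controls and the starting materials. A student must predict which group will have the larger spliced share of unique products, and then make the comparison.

Counting possible fragment pairings favors the longer peptides, but expect the shorter ones to give the larger share. Roughly half of products retaining a substrate end are spliced, against about 13% of internal products. The probable, unproven reason is that terminal fragments need only one cut and are readily available for splicing. Extra length adds only interior.

First remove products seen in the controls. Then search the starting materials for faulty precursors, especially deletions, and exclude products sharing their junctions. These false splices appear only after digestion, so controls miss them. Confirm key products with independently synthesized substrate.

Call a product terminal if any part of it includes the substrate's first or last residue. Call the rest internal, and flag ambiguous mappings. For each substrate, calculate the spliced fractions T and I of these two classes and the terminal fraction w of all products:

Overall share = wT + (1 − w)I.

Compare the groups within each class. If w falls with length while T and I hold steady, the ends account for the difference.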